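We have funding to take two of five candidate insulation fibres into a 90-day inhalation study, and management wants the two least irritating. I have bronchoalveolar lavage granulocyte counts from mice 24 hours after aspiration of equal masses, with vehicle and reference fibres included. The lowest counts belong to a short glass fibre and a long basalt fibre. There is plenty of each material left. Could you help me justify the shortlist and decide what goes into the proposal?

Hold the shortlist until you have examined unlavaged lungs at 24 hours, especially for the basalt fibre. Your choice assumes that few granulocytes in the wash means little inflammation. Long mineral fibres can leave tissue congested and thickened while yielding modest counts, so you could be advancing your most damaging candidate.

Put this short stage first in the proposal.

1. Repeat the exposure with separate mice for lavage and histology, dosed and killed on the same schedule. Cover all five candidates, vehicle, and short and long reference fibres.
2. State how many fibres each dose contains, since equal masses can differ severalfold. Divide dose mass by mean fibre mass, which is density × π × diameter² × length / 4.
3. In the lavage mice, wash three times with 0.8 mL of cold saline and note the volume returned. Granulocyte number is total cells times the granulocyte fraction.
4. In the others, instil 10% formalin, embed the lobes flat and stain 4 μm sections with haematoxylin and eosin. Take every lobe, because damage is patchy.
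5. Have coded slides graded against a scale agreed beforehand for infiltrates, early granulomas and interstitial thickening, including around vessels and bronchioles.
6. Confirm that the long reference shows up both ways. If only its sections respond, the counts cannot support a shortlist.

Then choose among candidates that are low on both measures. If the basalt fibre has severe lesions with a modest count, list it as unresolved, show both results and do not advance it as mild. Check its fluid return, though a normal volume cannot rule out retained cells.

The evidence for such reversals is thin, and trapping is an untested explanation, so there is no factor with which to adjust your existing counts. The proposal should also say that long-term safety depends on biopersistence and exposure, which this screen does not address.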